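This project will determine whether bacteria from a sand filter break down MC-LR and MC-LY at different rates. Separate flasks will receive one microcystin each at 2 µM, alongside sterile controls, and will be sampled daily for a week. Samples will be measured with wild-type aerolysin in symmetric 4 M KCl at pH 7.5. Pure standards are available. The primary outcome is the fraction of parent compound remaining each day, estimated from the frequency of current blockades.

A curve drawn from undiluted samples could understate the starting concentration and even suggest that microcystin increases during incubation. Aerolysin combines efficient capture with long residence, and surplus analyte produces two-level blockades that frequently persist. Countable events could therefore become more common as degradation frees the pore.

1. Samples will be passed through 0.2 µm filters and diluted to final cis concentrations of about 50 nM MC-LR or at most 25 nM MC-LY. Initial samples and sterile controls thus require fortyfold and at least eightyfold dilution, respectively. KCl will be adjusted to 4 M and pH to 7.5.

2. All samples, blanks and standards will be recorded at 160 mV, because MC-LY resides too long at 100 mV for adequate counts.

3. Raw traces will be reviewed before any dilution is reduced. Stepped or uncleared blockades will trigger further dilution and a voltage check. Infrequent single-level events with full recovery will trigger longer acquisition. A low count alone will never justify loading more sample.

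4. Each determination will use over 500 events per congener and at least three pores, admitting dwell times up to 10 seconds.

5. Percent blockade will be computed as 100 × (I₀ − I)/I₀ from the open current I₀ and blocked current I. Blockades, expected at 40–60%, will receive Gaussian fits, and dwell times will receive exponential fits. Parent peaks will be assigned by blockade and verified by spiking within the working range.

6. Frequencies from exponential fits of inter-event times will be compared with blanks and matched calibrations for each congener. Concentrations will be corrected for dilution and divided by the day-zero value.

The concentration at which MC-LR begins to overload the pore is poorly defined, so we will check that two dilutions give the same corrected result. Interference from medium and breakdown products is also uncertain, and selected samples will be checked by LC–MS/MS.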